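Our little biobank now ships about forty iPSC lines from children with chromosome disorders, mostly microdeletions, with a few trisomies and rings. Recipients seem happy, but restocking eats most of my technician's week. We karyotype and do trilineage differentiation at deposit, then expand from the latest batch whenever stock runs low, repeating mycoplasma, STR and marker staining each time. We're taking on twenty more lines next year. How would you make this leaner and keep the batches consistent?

Switch to a two-tier bank. Expanding from the latest batch accumulates passages and selects for faster-growing cells, and your repeat tests won't detect the resulting chromosome changes.

- Freeze 10 to 15 master vials per line from the earliest material, split between two tanks. Do karyotype, SNP array, STR, mycoplasma and markers here, and trilineage only once per line.
- Make each distribution batch from a master vial within two or three passages. Cover two to three years of orders, perhaps 40 vials for popular lines and 10 for others.
- Release batches on thaw recovery, sterility, mycoplasma, STR and an outsourced SNP array. Drop the repeat staining.
- For rings and trisomies, add a 30 to 50 metaphase count per batch. Trisomies can revert, and rings can be replaced by a duplicated normal homologue, often with an acceptable STR match.

Check current ring and trisomy stocks first, by count and array, before shipping more. If any have changed, rebank from early vials and tell recipients. Rings can lose large segments even when every metaphase still shows one, so ship them with the batch's array and a note to repeat it at the passage studied. Move the microdeletion lines over as their stock runs low.

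To save hands-on time, use weekend-free feeding and restock in scheduled blocks, triggered at six months' remaining supply. Take the new lines in groups of five per quarter, asking depositors for early-passage vials and a recent karyotype.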